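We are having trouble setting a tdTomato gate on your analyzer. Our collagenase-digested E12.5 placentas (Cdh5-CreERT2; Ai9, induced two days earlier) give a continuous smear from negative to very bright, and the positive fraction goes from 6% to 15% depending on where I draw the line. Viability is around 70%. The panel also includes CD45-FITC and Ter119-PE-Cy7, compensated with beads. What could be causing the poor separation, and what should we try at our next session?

My best bet is that dying cells, autofluorescence and fragments of labeled cells stuck to other cells are filling the gap. Ai9 is normally very bright two days after induction, so the true positives are probably at the top of your smear. Incomplete recombination mainly reduces their number, although recently recombined cells can be dimmer.

I would address these in order:

- Dead cells and debris are likely at 70% viability. Add DAPI or a far-red viability dye, and gate on live singlets first. Try a 30 to 45 minute digest at 37°C with about 0.1 mg/mL DNase I, pipette gently, wash twice in cold buffer with 2% serum and 2 mM EDTA, and filter before running.
- Trophoblast, decidual cells and macrophages are autofluorescent. Trim off the decidua and plot tdTomato against an unused neighboring channel. Autofluorescent cells fall along a diagonal that you can gate around.
- Compensation may be off. PE beads do not match tdTomato, so use tdTomato-only cells. Degraded PE-Cy7 also emits in the tdTomato channel, which matters with so many Ter119-positive cells. Compensate with the same antibody vial, or switch to Ter119-APC. Use 561 nm excitation if available, as it largely removes FITC spillover.

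Bring an identically digested Cre-negative littermate placenta, split into unstained and fully stained tubes, plus a Cre-positive sample without antibodies. A smear in the unstained Cre-negative tube indicates autofluorescence, while one that appears only after staining indicates spillover. If it occurs only in Cre-positive tissue, suspect red fragments, doublets, uptake by macrophages or labeled trophoblast. An E10.5 pulse with this driver can label sinusoidal giant cells and syncytiotrophoblast layer I, so some red events may be neither endothelium nor blood. How much they add to a digest is uncertain, but cytokeratin staining on a section will show whether your trophoblast is labeled.

Set the voltage so the brightest cells stay on scale, then use the stained Cre-negative sample to set the lowest acceptable boundary. Adding CD31 in a free channel is worthwhile, because CD31-positive, CD45-negative, Ter119-negative cells should show where real positives sit.

If the smear persists, gate on that bright population consistently across samples and report the labeled percentage of endothelium, which depends less on digestion quality. You can check that figure against CD31-stained sections from a littermate.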